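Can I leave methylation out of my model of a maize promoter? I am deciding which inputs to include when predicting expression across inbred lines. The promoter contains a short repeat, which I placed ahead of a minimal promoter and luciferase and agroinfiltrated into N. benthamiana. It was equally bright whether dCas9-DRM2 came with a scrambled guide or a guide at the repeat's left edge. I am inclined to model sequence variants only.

Keep that input for now. Your scrambled control may already carry methylation deposited by the leaf. If so, you compared two methylated reporters, and their brightness might even depend on the mark.

The missing experiment is targeted removal with dCas9-TET1. Add a central guide and one at the other edge, and use each singly, since edits seem to stay near the binding site. Within leaves, pair each guide and a scrambled guide with active TET1, dead TET1 and plain dCas9. The last two reveal binding artifacts. Promoter-only and methylation-independent reporters should remain flat.

Compute R as targeting/scrambled for active TET1 divided by targeting/scrambled for dead TET1, and test log R against zero across plants. R reliably below one suggests a positive methylation term, and R above one suggests a negative term, to be validated in maize.

Support for this explanation is limited, and weak DRM2 would look the same, so bisulfite sequence both guide conditions. Nulls count only if methylation shifted. If the baseline is saturated, try adding methylation in methylation-free budding yeast, where a negative still cannot exclude a plant response.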